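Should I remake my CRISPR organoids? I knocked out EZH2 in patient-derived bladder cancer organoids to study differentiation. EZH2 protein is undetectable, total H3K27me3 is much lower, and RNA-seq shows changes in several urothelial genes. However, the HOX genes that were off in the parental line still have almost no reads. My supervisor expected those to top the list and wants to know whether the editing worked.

Keep the organoids. Your blots establish the knockout, and silent HOX genes do not overturn them.

The response to EZH2 loss can depend on culture format. In mouse lung adenocarcinoma, Hox genes switch on in null monolayers but stay off in tumoroids and tumors. The tumoroids hold residual H3K27me3 at Hox and other master-regulator promoters, while lineage genes that shed the mark respond. That pattern comes from a single model, so treat it as a hypothesis for human bladder.

To check it, map H3K27me3 in parental and edited organoids. Look for surviving peaks at the silent HOX promoters, and for peaks that disappear or at least halve at induced urothelial genes. Report HOX genes with background counts as unexpressed, without interpreting their ratios.

If possible, also profile monolayers and sorted xenograft cells, calculating the knockout effect within each system. Prioritize genes that lose the mark and rise in both organoids and grafts. Then ask whether active EZH2, but not a catalytically dead version, turns them back down.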